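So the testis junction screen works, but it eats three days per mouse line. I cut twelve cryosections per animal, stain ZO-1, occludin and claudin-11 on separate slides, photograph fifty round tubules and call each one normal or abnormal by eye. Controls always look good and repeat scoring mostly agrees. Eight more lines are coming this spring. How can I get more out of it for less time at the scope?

I'd multiplex and scan the sections, then spend some of the saved time on whole mounts for every line. Sections cut the junction network edge-on, so ZO-1 and occludin can look normally basal even when it's fragmented.

1. Add whole mounts. Tease fresh tubules apart, digest in 1 mg/mL collagenase for 5 minutes, and fix in 1% PFA in PBS with 2 mM CaCl₂ for 5 hours at 4°C. Permeabilize, block and stain ZO-1 overnight. Project confocal stacks of the near wall in several regions, looking for connected outlines versus fragments. Controls must show a connected mesh, and mild defects may still escape.

2. Multiplex the sections. Rat anti-ZO-1, mouse anti-occludin and rabbit anti-claudin-11 with cross-adsorbed secondaries and DAPI is workable. Check it once against your single stains. A directly conjugated occludin antibody avoids background from endogenous mouse IgG. If hosts or fixation clash, use claudin-11 and ZO-1 only.

3. Cut fewer sections. Three per animal, at least 100 µm apart, should supply fifty round tubules. Mount a littermate control on the same slide and bank spares at -80°C. Use at least three males per genotype, since the mouse is your replicate.

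4. Automate the imaging. Run whole sections at 20x on a slide scanner or motorized widefield, with exposures fixed on the control. Without either, take 10x or 20x fields in a fixed pattern.

5. Score sections blind at your desk. In QuPath, call each marker basal, mislocalized or absent, leaving continuity to the whole mounts. Add tubule diameter and the percentage with germ cell loss. Try both preparations on a control and a known abnormal sample before spring, because good controls alone don't show that you can detect a defect.

6. Stage roughly. Junctions normally remodel around stages VIII to IX, and occludin can fade then, mimicking a defect. DAPI allows broad grouping, and peanut agglutinin makes it easier.

7. Follow up hits from either preparation. Use confocal for localization and a biotin tracer in fresh animals for barrier function. Include any subfertile line, since a barrier can stain normally and still leak.

At dissection, weigh both testes and freeze one. Split the other between whole mounts and Bouin's for PAS histology, along with an epididymis, to catch phenotypes the junction stains miss. Staining two or three lines together, I'd expect roughly a day and a half of hands-on work per line.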